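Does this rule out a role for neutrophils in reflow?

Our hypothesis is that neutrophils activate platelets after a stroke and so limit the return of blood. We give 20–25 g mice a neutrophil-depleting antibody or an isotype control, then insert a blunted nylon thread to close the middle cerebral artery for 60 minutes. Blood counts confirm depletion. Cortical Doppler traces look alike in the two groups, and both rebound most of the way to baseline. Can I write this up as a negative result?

The rebound in your isotype controls is the telling detail. A bare thread obstructs mostly by filling the artery, so removing it may leave little thrombosis for depletion to prevent. Your traces could look alike even if your hypothesis is right.

Repeat the experiment with collagen on the thread to activate platelets. Controls should then regain only about a third of their flow, whereas bare nylon can allow four fifths or more.

1. Cut roughly 20 mm lengths of 6-0 nylon. Heat-blunt, mark, and disinfect them now, because heat and solvents could harm the coating.
2. Dip the insertion ends repeatedly in a 1 mg/ml suspension of fibrillar collagen made for aggregometry, and air-dry them. Gelatin and soluble culture collagen may not work equivalently.
3. Aim for about 5 µg per thread. There is no established dip count or coated length, so use a microbalance: twenty dry threads should gain about 100 µg. Then hold your technique constant.
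4. Measure the tips again, store the threads dry, and avoid heparin.
5. Pilot coated and bare threads of matching diameter in control mice. Calculate flow as 100 × signal / preocclusion baseline and require a drop below 20%. Withdraw at 60 minutes and record for 60 more.
6. Look for a lasting deficit with coating. If recovery is nearly complete, check collagen activity and load. If too many mice die, reduce the load.
7. Size the depletion experiment from the pilot's variance. Exclude perforations and failed occlusions, but never poor reflow alone, since that is your outcome.
8. Check any flow benefit against neurological scores and swelling-corrected infarct volume at 48 hours.

The pilot matters because support for coating is preliminary and comes from one laboratory, without direct demonstration of cerebral thrombi. Once your own controls stay poorly perfused, you can give the hypothesis a fair test.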